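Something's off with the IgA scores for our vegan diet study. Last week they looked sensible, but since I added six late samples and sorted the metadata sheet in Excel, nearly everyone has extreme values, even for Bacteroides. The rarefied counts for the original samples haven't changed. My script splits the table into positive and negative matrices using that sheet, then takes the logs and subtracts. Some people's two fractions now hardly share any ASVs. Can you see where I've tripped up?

Most likely your script is pairing fractions by position, and sorting the sheet changed the order, so you are subtracting one person's negative from someone else's positive. That would explain the unchanged counts, extreme scores and supposed pairs with hardly any shared ASVs. R matrices and NumPy arrays subtract by position without checking sample names.

The quickest check is to print the column names of the two matrices side by side and see whether each pair really is the positive and negative from one person. Then calculate one original participant's Bacteroides score by hand from the count table. If it matches last week's value, the fault is in the splitting or pairing.

To fix it, build a table with one row per participant and visit, holding the positive and negative sample IDs, and use those IDs to select the count columns by name. In R, that would be pos <- counts[, as.character(pairs$pos_id)], and likewise for the negatives. Make the script stop if an ID is missing or duplicated, or if anyone lacks exactly one of each fraction. Look particularly at the six late samples, since a missing partner or mistyped name can shift the pairs after it.

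If the script already matches by ID, you may have sorted only some columns in Excel, detaching sample IDs from their participant or fraction labels. Compare a few rows with last week's version or the sequencing submission sheet. If they are scrambled, restore the old copy and append the six samples afresh, checking that Excel hasn't stripped leading zeros or turned IDs into dates.

Finally, rerun the original samples alone with the same pseudocount, which should reproduce last week's scores, and then add the late ones. If only a few pairs still look wrong, use Bray-Curtis distances to find each fraction's closest match and check those against the plate map for swaps. You shouldn't need to resequence anything.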